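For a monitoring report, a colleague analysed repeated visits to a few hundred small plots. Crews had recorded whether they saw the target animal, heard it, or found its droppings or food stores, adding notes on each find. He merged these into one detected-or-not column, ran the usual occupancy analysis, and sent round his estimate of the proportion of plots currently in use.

The analysis allows for missed animals but assumes that an empty plot never produces a record. Stale droppings can pass for fresh, and a neighbour's call can be placed inside the boundary. Errors of a few percent per sign accumulate over signs and visits, so his estimate is probably high. Merely unmerging the columns would change little, and discarding droppings could sacrifice his most sensitive evidence.

He should return to the notes and label each observation ambiguous or unambiguous under fixed rules. Droppings with decisive marks of recent deposit may confirm presence, while others from the same species merely suggest it. Calls earn no automatic trust.

Next he should model each sign as Bernoulli(z·p_s + (1−z)·f_s), with z the plot's occupancy state, p_s the true detection probability and f_s the false one. Unambiguous observations get f = 0, and the plots they confirm allow the two rates to be distinguished.

Since confirmations are assumed infallible, he should refit under stricter rules. If they are scarce, he should also simplify the model and vary the priors.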